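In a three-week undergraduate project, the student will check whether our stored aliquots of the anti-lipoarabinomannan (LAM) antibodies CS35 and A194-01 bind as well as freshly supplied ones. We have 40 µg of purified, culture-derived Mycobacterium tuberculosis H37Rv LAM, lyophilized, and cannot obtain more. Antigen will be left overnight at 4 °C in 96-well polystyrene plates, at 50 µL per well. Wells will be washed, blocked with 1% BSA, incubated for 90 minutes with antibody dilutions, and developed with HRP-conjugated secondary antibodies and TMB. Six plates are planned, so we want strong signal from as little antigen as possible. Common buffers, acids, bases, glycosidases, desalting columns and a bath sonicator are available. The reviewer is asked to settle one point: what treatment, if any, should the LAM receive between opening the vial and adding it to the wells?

With passive coating, we need the LAM both to stick to polystyrene and to keep its epitopes, so let's judge each treatment on those two counts. Most of the molecule is water-loving carbohydrate, and its adsorption depends largely on the fatty acids of its phosphatidylinositol anchor. Those also make it form micelles, which might tempt us to disperse it with base. But base treatment removes the ester-linked fatty acids, so we would risk washing our antigen away even with its epitopes intact.

Could we expose more epitopes instead? Both antibodies recognize terminal arabinan structures that are already accessible on native LAM. Acid readily cleaves arabinofuranose linkages, and an arabinanase would digest the target itself. Trimming the mannose caps with a mannosidase might alter binding, but neither antibody requires it, and we'd spend irreplaceable material on an uncertain gain that our comparison of old and fresh aliquots doesn't need. Desalting offers mainly transfer losses with an already purified preparation, and sonication is unnecessary for something that dissolves readily in water.

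Does scarcity force us to try something anyway? Six full plates take 28.8 mL of coating solution. Assuming a typical concentration of 1 µg/mL, we'd use 28.8 µg and have about 11 µg left for pipetting losses and repeats, so it doesn't.

I'm confident we should give the LAM no chemical or enzymatic treatment. We simply dissolve it in pure water in its original vial, mix well, and dilute it into PBS for coating. Since it must last three weeks, we freeze the concentrated stock in single-plate aliquots.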